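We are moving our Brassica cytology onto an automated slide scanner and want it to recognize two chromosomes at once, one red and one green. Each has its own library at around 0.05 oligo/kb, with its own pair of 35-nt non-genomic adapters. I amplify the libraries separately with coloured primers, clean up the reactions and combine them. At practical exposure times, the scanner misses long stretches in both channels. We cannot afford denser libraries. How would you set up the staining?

Most people would first add one fluorescent secondary oligo per adapter, making two per colour, and avoid the complements in case they stuck together. That helps, but reaches only half of your binding sites. Your probes are double-stranded, and both strands hybridize to the chromosome. One displays the two adapters and the other displays their reverse complements.

Use four secondaries per colour, which means eight in your experiment. Pairing in solution can occur, but you should still come out ahead. Counting one primer dye and two dyes per occupied adapter, each strand can then carry five dyes instead of an average of three.

1. Take each adapter sequence and remove the 2 nt that touch the genomic insert, so the dye has space.
2. For each library, order both 33-mers and both reverse complements, labelled at the 5′ and 3′ ends with that library's primer fluorophore. Your separate adapter pairs keep the colours apart.
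3. Make a 10 µM working premix of the four for each colour.
4. Amplify each library with its labelled 20-nt primers and purify it on a column. Do not bother generating single strands with exonuclease, as you should expect similar brightness.
5. Start with about 1 µL of each probe and each premix in your formamide, SSC and dextran sulfate buffer, keeping the total at 18–20 µL.
6. Denature probes and secondaries in the same tube, add them to the denatured slide, and hybridize overnight at 37°C. Do your normal washes. There is no second staining round.

Experience with this method is limited, so verify it on your species and scanner before running a batch. Switch off automatic exposure and scan slides with zero, two and four secondaries per colour. Each channel should brighten along that series, though the dye counts are maxima and real gains may be smaller. Tune the amounts against background using the most thinly covered arm. Finally, let the recognition software tolerate gaps at repeats, because regions with no oligos will still be unpainted.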